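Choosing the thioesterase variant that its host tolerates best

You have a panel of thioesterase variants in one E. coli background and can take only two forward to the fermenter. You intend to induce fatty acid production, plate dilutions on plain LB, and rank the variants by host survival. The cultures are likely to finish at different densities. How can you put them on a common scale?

Closely related fatty acid producers need not finish forming colonies at the same time. With plates moved to the bench after one night, one E. coli strain reportedly finishes in two nights while others take about five days. An overnight count understates survival in such strains, perhaps unequally, though it has not been shown to reverse a ranking.

To get comparable numbers, proceed as follows.

1. Plate every variant with an inactive-enzyme control and a blank. Measure flow cytometry events per mL in the same samples.
2. Incubate for one night at 37°C and dot each colony on the plate base.
3. Store the plates at room temperature, protected from drying. Count again on days two and five, and keep any strain that is still gaining colonies.
4. Divide each final CFU per mL by its events per mL to correct for density.

Do not reject a variant for appearing late. A slow strain can yield nearly ten times as many colonies per cell as a fast one, or do just as badly. Advance the two variants with the highest final ratios.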